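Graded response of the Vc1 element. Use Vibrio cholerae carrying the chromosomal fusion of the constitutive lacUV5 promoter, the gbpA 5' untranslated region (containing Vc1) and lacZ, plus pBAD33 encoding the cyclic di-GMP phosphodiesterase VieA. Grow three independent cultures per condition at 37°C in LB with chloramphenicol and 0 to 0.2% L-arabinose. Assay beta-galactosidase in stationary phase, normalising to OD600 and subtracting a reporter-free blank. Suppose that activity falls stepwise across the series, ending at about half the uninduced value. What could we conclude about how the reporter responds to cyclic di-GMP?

I'll start with the arabinose, which enters the cells and induces VieA. V. cholerae doesn't use it as food, so the dose should persist. Could the sugar itself lower the reading? It can disturb this organism's growth and shape, particularly in minimal medium, but up to 0.2% in LB is a routine induction range, and lacUV5 is largely insensitive to catabolite repression. Halving activity per OD600 would take a substantial disturbance, which I think unlikely if the cultures reach similar densities. Catalytically inactive VieA would confirm that.

Next, VieA converts cyclic di-GMP to pGpG, while cyclases keep replenishing the pool. Less ligand remains for Vc1, and less LacZ is made. LacZ is stable, so could enzyme made earlier be left behind? Growth after induction dilutes it, and any remainder would shrink the decline. The blank then removes background activity.

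I would conclude that the reporter responds positively to cyclic di-GMP, falling in a graded way at the population level as VieA is induced, over about a twofold range. That fits Vc1 acting as an on switch. A true concentration-response curve would need nucleotide measurements, and attributing the effect to direct binding would need a Vc1 binding-site mutant.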